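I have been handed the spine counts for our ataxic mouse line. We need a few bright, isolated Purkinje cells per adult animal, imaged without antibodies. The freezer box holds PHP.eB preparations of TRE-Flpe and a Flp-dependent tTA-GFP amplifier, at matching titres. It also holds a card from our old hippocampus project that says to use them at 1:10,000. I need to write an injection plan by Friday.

I cannot reuse that card. Labelling starts only when leaky Flpe triggers feedback, and how readily that happens depends on cell type. Purkinje cells need about 1:30, some 300 times more driver. I will mix 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of diluent. Because evidence for that ratio is thin, I will also pilot 1:10 and 1:100 in our line. If arbors overlap, I will reduce only the driver, since thinning the whole mixture can make activation collapse as genomes per cell fall.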